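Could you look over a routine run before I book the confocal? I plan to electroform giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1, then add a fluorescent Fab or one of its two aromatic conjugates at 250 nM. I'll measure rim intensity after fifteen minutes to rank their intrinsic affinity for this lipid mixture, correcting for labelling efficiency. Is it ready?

Whenever a little protein meets a lot of surface, I ask whether weak contacts with that surface could be mistaken for something else. Conjugates like yours can bind bare, cholesterol-rich vesicles with no epitope present, although they scarcely bind antigen-negative cells. People who use vesicles to imitate cells therefore add about 3 mol% PEG2000-lipid, replacing the carbohydrate coat that probably protects the cell.

But this is an error only when the membrane is supposed to contribute nothing. You want intrinsic lipid affinity, so attachment to the bilayer is your measurement, and a polymer coat would suppress it. Bare vesicles are the right material.

Book the microscope and keep your recipe. Divide equatorial intensity by background for at least twenty vesicles per protein, and compare the three as planned.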